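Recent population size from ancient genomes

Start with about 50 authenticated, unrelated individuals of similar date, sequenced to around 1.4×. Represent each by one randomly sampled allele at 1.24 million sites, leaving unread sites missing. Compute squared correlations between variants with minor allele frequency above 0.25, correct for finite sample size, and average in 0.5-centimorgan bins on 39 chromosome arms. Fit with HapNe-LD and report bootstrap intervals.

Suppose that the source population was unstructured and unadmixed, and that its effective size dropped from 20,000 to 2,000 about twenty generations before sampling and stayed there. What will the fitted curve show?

I start from what the correlations record: drift creates linkage disequilibrium, and recombination erodes it. A distance of c Morgans mostly reflects the last 1/(2c) generations, so a change twenty generations back registers around 2.5 centimorgans, well within the useful range. Had the population stayed at 20,000, I would see weak long-range correlations and a flat fit. At 2,000, those at several centimorgans should be nearly ten times stronger.

Could low coverage hide that? At 1.4×, roughly a quarter of sites are unread, leaving about 28 of the 50 individuals for a typical pair. Sampling one allele also weakens the correlations, but by a predictable factor that HapNe-LD accommodates for pseudo-haploid data. The finite-sample background exceeds the signal for any one pair, yet it is corrected for, and each bin averages enormous numbers of pairs. Missingness would need to track ancestry or genotype across long distances to distort the shape seriously. I expect it mainly to widen the intervals.

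Could something else supply the signal? Admixture, structure, relatives or widely spread dates could, but those are excluded here.

So I expect the fitted curve to recover the contraction, sitting near 2,000 in recent generations and rising towards roughly 20,000 further back. Regularisation will smooth the step into a slope, perhaps spanning roughly 10 to 40 generations before sampling. The recent size should be better determined than the exact timing or ancestral level, and the bootstrap intervals will not fully capture that smoothing bias.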